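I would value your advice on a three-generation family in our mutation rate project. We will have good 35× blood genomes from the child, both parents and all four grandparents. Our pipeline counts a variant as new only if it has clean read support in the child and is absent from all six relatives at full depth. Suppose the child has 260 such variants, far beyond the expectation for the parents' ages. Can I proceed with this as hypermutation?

Yes. Counts mislead when a parent's blood has lost an allele across a region, so that variants the parent inherited and passed on appear new in the child. Those variants would still be present in the grandparent who supplied them. Your calls are absent from all four grandparents, so neither a deletion nor copy-neutral loss in a parent's blood explains the excess.

Treat the child as hypermutated. Phase the variants to find which parent's chromosomes carry the excess, then analyse their allele fractions and mutational signatures as usual.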